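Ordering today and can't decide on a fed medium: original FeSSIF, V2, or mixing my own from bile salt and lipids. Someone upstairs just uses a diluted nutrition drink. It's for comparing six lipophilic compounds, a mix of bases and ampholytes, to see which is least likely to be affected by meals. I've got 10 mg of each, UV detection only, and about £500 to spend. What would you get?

I'd buy the original FaSSIF/FeSSIF powder. You need a fasted comparator to judge meal effects, and one small jar makes both media, which should fit your budget. Its phosphate and acetate buffers also interfere less with UV than V2's maleate.

The catch is that FeSSIF is pH 5.0 and FaSSIF is pH 6.5, so bases can look better in FeSSIF through ionisation alone. I'd therefore make three media:

- Make FaSSIF at pH 6.5 with 2.24 g/L powder.
- Make standard FeSSIF at pH 5.0 with 11.2 g/L.
- Make a fed-strength version with 11.2 g/L in the pH 6.5 buffer, to isolate the effect of bile and lecithin.

Use about 1 mg in 0.5 mL, in duplicate, which takes 6 mg per compound and leaves 4 mg for standards and repeats. Shake in glass at 37 °C for 24 hours, confirm that solid remains, centrifuge, and check the final pH. Dilute the supernatant in methanol and read against matched blanks and standards, above 280 nm if possible. Check your detection limit first, since the fasted values will be hardest to measure, and use HPLC-UV if you have it.

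Rank on both the fed/fasted ratio and the volume needed to dissolve the likely dose. A compound whose dose dissolves in about 250 mL of FaSSIF is at low risk of a solubility-driven food effect even if its ratio is high. Treat small differences as ties.

The alternatives suit other circumstances:

- V2 includes fat digestion products, so it makes a good tiebreaker for your best two, especially above about logP 5.
- Mixing your own is worthwhile for varying individual components, but adds cost and variability here.
- A nutrition drink mimics the fed stomach, and its fat and protein would force an extraction before UV.

If a finalist is a zwitterion, the standard media may understate its meal effect, because fatty acids can lower fasted solubility and shift fed solubility either way with pH. In place of V2, retest both finalists once in the three media with oleic acid and cholesterol added (0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed).

When you order, add the buffer ingredients if you lack them, and hold the remaining money for V2 or those two lipids.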